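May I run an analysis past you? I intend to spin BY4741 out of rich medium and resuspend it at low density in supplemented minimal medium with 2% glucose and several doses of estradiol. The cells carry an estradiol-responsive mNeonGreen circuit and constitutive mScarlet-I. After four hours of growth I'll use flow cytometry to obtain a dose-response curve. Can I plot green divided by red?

Yes. That ratio becomes misleading when these yeast are moved suddenly from glucose into carbon-free or minimal ethanol medium, where mNeonGreen dims unevenly and mScarlet-I does not. Your minimal medium supplies plenty of glucose, so the cells keep growing and red remains a sound correction for differences in overall expression.

Include a solvent-only culture, gate single cells, and subtract each channel's background using unlabelled yeast. Then calculate green/red for every cell and plot the median against estradiol concentration.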